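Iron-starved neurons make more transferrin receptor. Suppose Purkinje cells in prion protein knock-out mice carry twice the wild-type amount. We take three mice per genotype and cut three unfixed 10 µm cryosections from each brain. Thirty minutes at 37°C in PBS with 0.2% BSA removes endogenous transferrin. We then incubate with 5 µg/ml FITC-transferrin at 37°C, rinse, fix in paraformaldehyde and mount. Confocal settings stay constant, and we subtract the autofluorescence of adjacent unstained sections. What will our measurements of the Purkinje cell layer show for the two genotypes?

I am using ligand binding to count receptors, so I first need to know whether the receptors will be functional and filled. Freezing and sectioning generally preserve transferrin binding, and cutting exposes internal receptors as well as surface ones. The preincubation frees occupied sites. At about 80 kDa, 5 µg/ml transferrin is roughly 60 nM, comfortably above the low nanomolar dissociation constant of the usual iron-loaded conjugate. Binding should therefore follow receptor number.

I wonder whether incubation at 37°C could let uptake and recycling distort that relationship, or quench FITC in acidic endosomes. That would require intact, energised cells, though, and these have been frozen, sliced and washed. They will neither traffic the ligand nor maintain pH gradients. Warm incubation may cost some morphology and receptor, but erasing the difference would take a selective loss of half the knock-out's sites, which I have no reason to expect.

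Background is my other concern. Unstained sections correct for autofluorescence but leave nonspecific sticking of the conjugate. If that were a quarter of the wild-type specific signal, a true doubling would read as 2.25 divided by 1.25, or 1.8-fold. It would have to dominate the signal to hide the difference, which is unlikely at this modest concentration after BSA and rinsing. An adjacent section with excess unlabelled iron-loaded transferrin would measure it.

I expect the knock-out Purkinje cell layer to be clearly brighter, approaching twice the wild-type signal, with nonspecific binding and neighbouring cells probably pulling the ratio somewhat below two.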